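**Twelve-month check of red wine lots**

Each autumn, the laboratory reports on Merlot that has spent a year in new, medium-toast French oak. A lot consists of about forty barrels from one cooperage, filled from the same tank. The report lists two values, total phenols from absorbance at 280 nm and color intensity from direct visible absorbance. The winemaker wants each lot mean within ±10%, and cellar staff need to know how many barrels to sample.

Sampling can run to dozens of barrels when aged wine is tested for total anthocyanins by subtracting sulfite-resistant color from total pigment color. Polymerization leaves a small remainder, whose between-barrel coefficient of variation (CV) can reach 30–50%. This report contains only total phenols and color intensity, and neither involves that subtraction. Use the usual four barrels.

1. Start with a CV of 3% for each measure, or use your own records for similar wine of this age. The default rests on limited evidence, so local values take priority.

2. Confirm the count. The 95% confidence interval is ±t × CV/√n, with n − 1 degrees of freedom. Four barrels give 3.18 × 3/2, or about ±5%, which is comfortably within the target.

3. Choose the four barrels at random from the whole lot. Barrels that are easy to reach may share a warmer or cooler position.

4. Sample each in the same way, and keep the samples separate. Pooling would hide the variation needed to calculate the interval.

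5. Clarify the samples and take the routine readings, correcting for dilution and path length. Haze would otherwise add to the apparent absorbance.

6. Average any repeat readings into one value per barrel for each measure. Repeats check the bench work but do not count as additional barrels.

7. Calculate each CV as 100 times the standard deviation of the four barrel values, divided by their mean, and repeat the calculation in step 2. This checks the starting assumption against the actual lot. Any CV up to about 6% meets the target, so sample more barrels only if it is higher.

8. Report both means, their intervals and the number of barrels, so that the winemaker can see the precision achieved.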